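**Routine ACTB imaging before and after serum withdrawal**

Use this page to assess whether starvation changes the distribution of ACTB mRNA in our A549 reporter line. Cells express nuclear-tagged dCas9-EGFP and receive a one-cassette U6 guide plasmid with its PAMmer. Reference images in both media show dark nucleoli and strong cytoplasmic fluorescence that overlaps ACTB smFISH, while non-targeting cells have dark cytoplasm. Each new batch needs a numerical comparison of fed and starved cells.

1. Keep the existing plasmid. Extra cassettes help when dCas9 outstrips its guide, leaving bright nucleoli and unlabeled cytoplasm. The reference images show that one cassette suffices here.
2. Deliver it with the PAMmer and image after about 24 hours, because guide alone relocates the protein only partly.
3. Calculate (cytoplasmic mean − background)/(nuclear mean − background) for about 100 transfected cells per medium, since individual cells vary.
4. Compare fed and starved ratios as usual, retaining non-targeting wells in both media to reveal any shift unrelated to ACTB binding.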